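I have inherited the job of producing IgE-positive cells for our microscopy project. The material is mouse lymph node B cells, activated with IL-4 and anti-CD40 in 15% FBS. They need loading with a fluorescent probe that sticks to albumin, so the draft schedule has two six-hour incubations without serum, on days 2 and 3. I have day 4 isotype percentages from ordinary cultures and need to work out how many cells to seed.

I cannot simply scale from those percentages. FBS provides glucocorticoids that help B cells switch to IgE, and two loading periods without them will cut my yield. IgG1 would stay almost unchanged and give me no warning. What matters most is supplying the hormone while the probe loads.

First, I will put 100 ng/mL corticosterone into both incubations. After 48 hours at 10 ng/mL IL-4 and 1 µg/mL anti-CD40, I can load at half those concentrations, then wash and return the cells to serum. Dexamethasone would work too, but it can nudge IgG1 upward and encourage plasmablast-like gene expression. B-27 would rescue IgE, but its albumin would catch my probe. I have no grounds to rely on lipids, progesterone or triiodothyronine.

Next comes a pilot, because that dose is only a starting point for my preparation. Each animal's cells get divided among uninterrupted serum, bare loading medium and loading medium with a range of corticosterone doses. All get identical solvent and washes.

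At 96 hours I will trypsinize samples at 0.1% for one minute, so that captured IgE does not count, then stop with cold serum, fix and stain inside the cells for IgE and IgG1.

Calling the IgE percentages S with steroid, U without it and C in continuous serum, I want (S − U)/(C − U) close to one. A higher yield is possible, but I want cultures resembling our usual ones.

To test my reasoning, I will pulse complete-medium wells with nontoxic mifepristone, expecting less IgE and steady IgG1. Dexamethasone should selectively boost epsilon germline transcripts.

Finally, probe and vehicle wells get equal steroid. If the probe lowers IgE, steroid-free wells will help show whether it interferes with the hormone's contribution. Then I can set seeding numbers from the supplemented IgE fraction and viable cell yield.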